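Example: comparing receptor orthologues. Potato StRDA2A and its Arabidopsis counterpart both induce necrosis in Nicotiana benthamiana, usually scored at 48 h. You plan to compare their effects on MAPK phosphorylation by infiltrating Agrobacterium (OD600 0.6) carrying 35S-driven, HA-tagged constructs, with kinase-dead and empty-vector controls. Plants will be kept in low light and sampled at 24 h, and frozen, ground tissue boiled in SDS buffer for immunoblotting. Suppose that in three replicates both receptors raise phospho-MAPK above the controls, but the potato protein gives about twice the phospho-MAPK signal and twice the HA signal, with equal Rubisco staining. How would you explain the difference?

The two samples differ in receptor amount as well as receptor identity. Both proteins carry the same epitope and are extracted directly into SDS, so detection and recovery should be broadly comparable. Equal Rubisco supports equal loading, but neither that nor a shared promoter and bacterial density ensures equal receptor accumulation. Orthologues can readily differ twofold in translation, folding or turnover. Dividing phospho-MAPK by HA gives about the same value for each.

One concern is that the potato construct might start killing tissue earlier, making the extra phosphorylation a consequence of damage. That would require substantial injury by 24 hours, when expression has only recently built up and necrosis is still about a day from being scored. Intact Rubisco argues against extensive breakdown, and MAPK activation normally precedes this kind of death. The kinase-dead and empty-vector controls also exclude infiltration or protein load alone as the cause. Secondary damage is therefore an unlikely main explanation.

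The HA normalisation is approximate, since total receptor need not equal receptor at the plasma membrane, and MAPK output need not be linear with dose. Those limits could conceal a modest difference in specific activity, but they provide no evidence for one.

The likeliest explanation is that both receptors activate MAPKs in a kinase-dependent manner, and the potato protein gives more signal because about twice as much accumulates. The data do not show that it is intrinsically more active. Titrating the Agrobacterium and comparing phospho-MAPK at matched HA levels should largely remove the difference.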